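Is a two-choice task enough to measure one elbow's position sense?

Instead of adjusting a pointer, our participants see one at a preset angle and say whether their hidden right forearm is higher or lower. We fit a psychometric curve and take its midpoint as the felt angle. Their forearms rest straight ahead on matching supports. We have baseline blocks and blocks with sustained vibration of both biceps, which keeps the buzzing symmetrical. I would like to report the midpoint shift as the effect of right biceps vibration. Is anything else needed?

Turn the left forearm outward by about 90°, at its present elevation, and collect the blocks again. Asking about one arm does not stop the other from contributing, whether people adjust a pointer or choose between two answers. When the forearms are parallel, the brain appears to draw partly on the difference between their spindle signals. Expect your second vibrator to reduce the shift by about 2–3°. Roughly four fifths of the illusion survives, so the curves will look convincing, and extra trials will not remove the bias. Outward rotation largely does remove it.

To see how much this matters in your task, run both postures with the left vibrator on and off, always vibrating the right. Randomise the blocks and wait for baseline recovery between them. Calculate each illusion as the baseline midpoint minus the vibrated midpoint, in degrees above horizontal, then test the posture-by-vibration interaction within participants.

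Also ask for judgements of the vibrated left arm in each posture, to confirm that its stimulus remains effective. These checks matter because the expected size has little independent confirmation.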